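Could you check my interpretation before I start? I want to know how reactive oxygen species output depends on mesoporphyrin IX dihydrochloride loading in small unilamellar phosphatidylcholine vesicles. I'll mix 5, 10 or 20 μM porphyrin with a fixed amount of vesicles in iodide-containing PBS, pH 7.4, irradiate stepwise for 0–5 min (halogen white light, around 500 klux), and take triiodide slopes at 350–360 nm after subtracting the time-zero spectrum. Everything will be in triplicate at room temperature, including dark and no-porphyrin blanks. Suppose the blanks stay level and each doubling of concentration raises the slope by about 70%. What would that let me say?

You could say that light-driven oxidant output rises with porphyrin loading, but less than proportionally, under your conditions. Going from 5 to 20 μM would give about 2.9 times the rate, so output per added porphyrin falls by about 15% with each doubling.

Level blanks show that the signal needs both light and porphyrin. Iodide is not selective, so report the slopes as relative photo-oxidation rates, although singlet oxygen is the likely main contributor.

At 500 klux it is natural to wonder about bleaching, which would remove sensitizer and lower the background you subtract. To create your trend, though, it would have to remove a substantial and quite different fraction at each loading. Porphyrins like this typically go through thousands of excitations or more before being destroyed, whereas triiodide can form from a far larger share of those excitations. The two absorb comparably near 355 nm, so triiodide growth should dominate the change. With the same five-minute exposure throughout, modest bleaching would also trim all three slopes similarly and largely cancel in their ratios. Fit the initial linear portion as usual.

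Some shortfall from doubling is expected. At these concentrations the Soret band absorbs strongly enough for the sample to shade itself, and crowding more porphyrin into a fixed amount of lipid encourages aggregation and self-quenching. Your slopes would not separate those causes, but they would give you the loading dependence you are after.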